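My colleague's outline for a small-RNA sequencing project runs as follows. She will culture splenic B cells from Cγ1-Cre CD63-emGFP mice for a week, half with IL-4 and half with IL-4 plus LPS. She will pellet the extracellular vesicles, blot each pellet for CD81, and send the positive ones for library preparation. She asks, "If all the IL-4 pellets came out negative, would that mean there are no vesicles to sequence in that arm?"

One arm receives IL-4 without LPS, and in these cultures that condition reliably shows CD9 but not CD81 or CD63. Adding LPS makes all three strong. Negative CD81 blots would therefore not establish that vesicles are absent, and this filter could remove her entire comparison group. She should screen with CD9, alongside an equal volume of cell-free medium incubated and pelleted the same way. A similar band in that blank would mean CD9 cannot qualify the samples. She should keep pellets with CD9 clearly above the blank in the sequencing plan, regardless of CD81.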